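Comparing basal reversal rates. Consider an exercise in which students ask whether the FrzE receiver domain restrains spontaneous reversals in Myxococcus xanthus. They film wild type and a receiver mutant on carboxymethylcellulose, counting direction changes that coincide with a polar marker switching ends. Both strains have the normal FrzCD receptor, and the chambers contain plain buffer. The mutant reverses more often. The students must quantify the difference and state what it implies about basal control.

Divide verified reversals by tracked time for each strain, and compare the rates across independent cultures. A reproducibly higher mutant rate supports the straightforward conclusion that the receiver inhibits basal reversals. Interpretation becomes harder when loss of this brake is combined with strong chemical or genetic activation, because switching can then collapse, probably from excess signal. Here the buffer contains no stimulant and the receptor is normal, so that combination is absent. No rescue experiment is needed. Report the difference with its uncertainty as a result for unstimulated cells.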